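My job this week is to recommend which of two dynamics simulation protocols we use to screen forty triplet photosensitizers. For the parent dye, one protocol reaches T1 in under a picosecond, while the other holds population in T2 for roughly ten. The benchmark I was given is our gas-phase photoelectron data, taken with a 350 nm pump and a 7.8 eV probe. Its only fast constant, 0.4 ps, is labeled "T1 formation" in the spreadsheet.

The quick protocol wins only if that label is right. The 0.4 ps might just time departure from the singlet. Photoionization favors taking the excited electron and leaving the hole where it was, so if T2 has a deep hole, its cation could be inaccessible. I would then reject a simulation for predicting a real step, and carry that error into forty dyes.

So I'll start by extracting the dominant configurations, triplets separately. Does T2 have a low-lying singlet twin? If not, our singlet signals offer no reassurance. For each state I'll strip off the excited electron, compute the resulting cation at that state's geometry, and take 7.8 eV − [E(cation) − E(state)].

If every margin is ample, I can use the benchmark after checking for band overlap. If T2's is slim or negative, these data may fit both protocols. I'll then request transient absorption in heptane, pumped at 350 nm, and look for delayed growth of bands matching calculated T1 absorption. A second solvent will help assess cooling. That tests whether the step exists, but scoring gas-phase rates needs gas-phase evidence, preferably from an extreme-ultraviolet probe. Until then my recommendation stays provisional.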